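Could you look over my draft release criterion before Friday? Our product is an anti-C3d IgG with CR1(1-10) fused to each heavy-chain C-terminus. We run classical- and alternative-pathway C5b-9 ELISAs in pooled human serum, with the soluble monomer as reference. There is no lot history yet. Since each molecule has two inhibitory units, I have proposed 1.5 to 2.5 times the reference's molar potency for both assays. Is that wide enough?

Split the criterion by pathway, because your draft could reject good lots and pass clipped ones. Calculate R = IC50(monomer) / IC50(fusion) on each plate, using moles of intact protein and identical serum dilutions. Expect classical R near 2 but alternative-pathway R around 6-12, probably because the paired units bind clustered C3b together. Start with limits of 1-3 and 4-15, respectively. Those limits are judgments, so revise them using independent runs of verified lots. If alternative-pathway R comes out near 2, check for lost bivalency even when the classical assay passes.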